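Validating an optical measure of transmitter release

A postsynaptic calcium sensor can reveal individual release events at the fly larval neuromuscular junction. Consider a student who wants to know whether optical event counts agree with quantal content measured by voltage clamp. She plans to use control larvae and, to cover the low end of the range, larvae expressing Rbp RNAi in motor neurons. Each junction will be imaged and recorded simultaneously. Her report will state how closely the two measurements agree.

Each junction in this design is compared with itself. The knockdown supplies weak synapses, and both instruments observe the same release events, whatever made those events scarce.

Rbp RNAi does deplete more than Rbp. It lowers unc-13, cac and Rim transcripts and leaves active zones with roughly a third of their Unc-13A. An investigator using these larvae to define the function of Rbp must therefore measure the partners' mRNA and protein. The student's conclusion concerns two instruments, however, and no result from a partner panel would alter it. An ordinary agreement analysis is sufficient.

1. Decide beforehand how much disagreement is acceptable for the intended use of the imaging method.
2. Hold bath calcium, temperature and stimulus frequency constant. Image all the boutons that contribute to the recorded current, so that both methods sample the same release sites.
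3. Record miniature currents, then collect evoked currents and images for the same stimuli. Retain failures, which carry much of the information at weak synapses.
4. Calculate electrical quantal content as mean evoked charge divided by mean miniature charge. Calculate optical quantal content as total evoked events divided by the number of stimuli, scoring the images without sight of the traces.
5. For each junction, plot the difference between the estimates against their mean. The average difference is the bias, and the 95% limits of agreement are the bias plus or minus 1.96 standard deviations of the differences. Use log ratios if scatter grows with release, and allow for junctions that share a larva.
6. Inspect the weak and strong junctions separately, since a high overall correlation can hide a systematic error at either end.

The student should list the Rbp RNAi larvae as her low-release sample and proceed with the paired recordings, without measuring partners.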